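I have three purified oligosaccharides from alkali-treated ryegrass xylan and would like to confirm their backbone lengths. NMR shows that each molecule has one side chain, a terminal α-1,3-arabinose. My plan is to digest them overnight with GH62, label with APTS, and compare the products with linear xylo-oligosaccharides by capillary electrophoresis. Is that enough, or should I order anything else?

Go ahead with GH62 alone and read each backbone length from the matching linear standard. The enzyme can stall when a neighbouring xylose carries arabinose or glucuronic acid, which would call for GH51. Your molecules each have just one uncapped side chain, so no such neighbour exists.

Run undigested portions alongside, with a known isolated-arabinose substrate as an activity control. Findings on GH62 specificity vary between labs, so check in those traces that each starting peak disappears and gives one linear product. You need no additional enzyme.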